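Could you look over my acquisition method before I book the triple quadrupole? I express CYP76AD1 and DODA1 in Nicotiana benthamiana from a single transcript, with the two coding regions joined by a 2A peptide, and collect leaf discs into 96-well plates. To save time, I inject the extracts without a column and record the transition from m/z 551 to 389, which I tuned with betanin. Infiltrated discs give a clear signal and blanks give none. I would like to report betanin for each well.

Put a column back in before you run the plates. Your construct has no glucosyltransferase, so the signal is likely to be mostly gomphrenin I. A leaf enzyme probably places glucose on position 6 of betanidin, whereas betanin carries it on position 5. Each gives a 551 precursor and loses glucose to give 389, so your transition counts both. Reading the plates at 538 nm would not distinguish them either.

Get a gomphrenin I standard, which can be isolated from Gomphrena globosa flowers, to go with your betanin. On C18, try 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and adjust until the standards resolve. Then inject extracts from several leaves and harvest days and match the retention times. Add each standard to its own aliquot, looking for the one that increases your peak without producing a second.

Keep the transition, but give each isomer its own integration window, and shorten the run only as far as separation allows. Support for gomphrenin I is limited and the host enzyme is unknown, so let these injections determine what you report.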